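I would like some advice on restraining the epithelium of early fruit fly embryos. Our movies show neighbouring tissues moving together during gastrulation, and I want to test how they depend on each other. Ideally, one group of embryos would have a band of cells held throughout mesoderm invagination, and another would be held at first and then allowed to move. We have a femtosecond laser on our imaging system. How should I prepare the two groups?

Cauterize the cells onto the vitelline membrane, and let focal depth distinguish your groups. For the lasting hold, aim exactly where the epithelium meets the membrane. For the temporary hold, aim 2–5 μm below the tissue surface, and expect resistance, then detachment and more normal movement. Simply aiming inside the cells would leave both groups temporarily restrained.

Begin at 1,030 nm and 50 MHz, with 40 ms exposures and about 200 mW at the filled back aperture of a 1.1 NA water objective. Recalibrate if your optics differ. Trace rows from anterior to posterior, refocusing to maintain your chosen depth around the curve.

Both groups will look alike initially, because lateral tissue hardly moves as the furrow first forms. Film the whole invagination and read a kymograph across each row, treating it as fixed only until ventral movement resumes.

You cannot schedule release from depth, since this is a rule of thumb with no timing curve. Measure it in every embryo, and if a supposedly lasting anchor slips, fix your focus first.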